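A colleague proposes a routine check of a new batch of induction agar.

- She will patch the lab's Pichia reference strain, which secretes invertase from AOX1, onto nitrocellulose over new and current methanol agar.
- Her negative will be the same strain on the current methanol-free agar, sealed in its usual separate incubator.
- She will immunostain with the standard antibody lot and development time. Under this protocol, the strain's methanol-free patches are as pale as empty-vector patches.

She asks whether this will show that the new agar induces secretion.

**Review**

Yes, the plan is suitable as written.

A methanol-free negative becomes misleading when the strain puts detectable product on the membrane without added methanol. Strong AOX1-driven secretors can do that. An albumin-secreting MutS strain, patched densely over buffered complex agar, stains as darkly at 0% as at 1%. For an unfamiliar strain, I would therefore ask for a comparison with an empty-vector strain on an isolated 0% plate.

The third point in the outline already answers that request. This strain matches the empty-vector background under the very conditions she will use for her negative. The agar, incubator, antibody and development time for that plate are all unchanged, and the only new material is in one of the inducing plates. Whatever causes the albumin strain's behavior, her control is established for this job, and extra validation plates would add nothing to the decision.

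She can follow the normal procedure.

1. Grow the reference strain on its usual master plate, keeping the patches at the standard size.
2. Replicate it onto labeled membranes over the new inducing agar, the current inducing agar and the methanol-free agar.
3. Incubate for the standard time, with the methanol-free plate sealed in its customary place.
4. Wash off the cells, immunostain the three membranes together, and stop development at the usual time.
5. Check that the current inducing agar gives clear staining and that the negative has its familiar pale appearance.
6. Compare the new agar's membrane with both, and photograph the set for the batch record.

If the new batch looks like the negative while the current batch stains well, she should hold it back and check how it was prepared. If it stains clearly above the negative and resembles the current batch, she should release it for use.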